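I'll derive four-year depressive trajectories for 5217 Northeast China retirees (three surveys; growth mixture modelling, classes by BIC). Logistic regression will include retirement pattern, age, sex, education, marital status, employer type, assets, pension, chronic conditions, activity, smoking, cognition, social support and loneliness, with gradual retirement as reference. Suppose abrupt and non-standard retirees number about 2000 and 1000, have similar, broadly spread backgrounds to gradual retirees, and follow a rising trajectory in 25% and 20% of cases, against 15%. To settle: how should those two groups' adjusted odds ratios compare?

The stated proportions give the starting point. The odds of a rising trajectory are 0.333 for abrupt retirees, 0.250 for non-standard retirees and 0.176 for the roughly 2200 gradual retirees. The crude odds ratios are therefore 1.89 and 1.42. Adjustment would change their order only if the groups differed substantially in other predictors of depression, and their backgrounds are stated to be similar. Including strong predictors can move conditional odds ratios slightly further from 1 even without confounding, but that would act on both in the same direction.

Correlation among education, assets and pension, or between loneliness and support, could make those variables' own coefficients imprecise. It would destabilise the retirement coefficients only if the covariates together nearly predicted retirement pattern. Similar, broadly overlapping backgrounds mean that they don't, and about 1030 rising cases are ample for a model of this size.

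Trajectory assignment from three surveys will also be imperfect. However, all three groups are classified by one model from the same surveys, so errors should shrink both associations towards 1 while preserving their order. Reversal would require markedly different misclassification between groups, which nothing here suggests. If the percentages describe assigned classes, that shrinkage is already included.

The abrupt group should therefore have the larger adjusted odds ratio, about 1.9 against about 1.4, with rough 95% intervals of 1.6 to 2.2 and 1.2 to 1.7. Those intervals overlap, but the estimates share a reference group whose sampling error cancels when they are compared directly. The abrupt versus non-standard contrast should be about 1.33, with a rough interval of 1.1 to 1.6, so both groups should show raised odds and the difference between them should be detectable.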